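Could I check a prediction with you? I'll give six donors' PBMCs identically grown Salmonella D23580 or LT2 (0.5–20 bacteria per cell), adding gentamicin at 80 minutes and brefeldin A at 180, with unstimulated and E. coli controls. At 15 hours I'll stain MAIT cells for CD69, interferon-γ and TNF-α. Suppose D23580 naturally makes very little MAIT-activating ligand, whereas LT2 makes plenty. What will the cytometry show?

The timing of your brefeldin A catches my eye, because MAIT cells can respond to bacteria in two ways. They recognise riboflavin-derived ligand on MR1, but IL-12 and IL-18 can also induce CD69 and interferon-γ without it. Both strains will stimulate monocytes, so could cytokines make D23580 look like LT2 by 15 hours?

That would need sustained IL-12 release, which takes many hours to build, and you're blocking conventional secretion at three. Some IL-18 can still escape, but it's a weak stimulus alone. Ligand presentation is much faster, so LT2 has time to load MR1 and trigger the cells before the block. TNF-α also depends heavily on T-cell receptor signalling. I don't see the cytokine route closing the gap here.

I'd expect LT2 to give a clear population of CD69-positive MAIT cells making interferon-γ and TNF-α, broadly like E. coli, rising with dose and perhaps levelling off towards the top. D23580 should give far fewer responders, with cytokines near the unstimulated baseline at low doses and perhaps a small response at 20 bacteria per cell. CD69 may creep up somewhat, since it's the least specific marker, so the cytokine-positive fractions should separate the strains best. The absolute percentages will vary among your six donors, but within each donor you should see LT2 well above D23580.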